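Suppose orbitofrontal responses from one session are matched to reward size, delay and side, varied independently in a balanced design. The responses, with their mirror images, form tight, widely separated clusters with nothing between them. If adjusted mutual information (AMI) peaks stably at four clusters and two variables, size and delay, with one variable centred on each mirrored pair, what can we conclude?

We are inferring a number from groups, which fails whenever one apparent individual conceals several. At hyperexcitable fly synapses, for example, a single spontaneous blip probably represents several vesicles released together.

Concealment requires overlap. In pooled juice-choice recordings, correlated variables sit close together and shifting preferences smear their clusters, which is probably part of why AMI undercounts there. Here the candidates are uncorrelated, there is no pooling, and every cluster is compact and centred on one variable. Responses encoding side would lie at right angles to both pairs, in plain view.

Read the maximum as usual. Report that these responses fall into two classes, encoding size and delay, each with positive and negative signs.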